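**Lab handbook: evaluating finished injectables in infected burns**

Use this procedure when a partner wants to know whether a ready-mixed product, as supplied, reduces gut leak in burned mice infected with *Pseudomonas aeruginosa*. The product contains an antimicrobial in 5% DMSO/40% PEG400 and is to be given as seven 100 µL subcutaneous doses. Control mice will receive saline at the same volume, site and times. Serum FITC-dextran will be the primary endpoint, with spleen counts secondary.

Repeated DMSO/PEG400 injections reduce gut leak, gut inflammation and bacterial spread in this model even without a drug. That misleads when an active ingredient is judged against untreated mice. Here the whole product is under test against identically dosed saline. Whether the vehicle's benefit comes from solvents or fluid is unresolved, but neither would bias this comparison, because fluid is matched and the solvents belong to the product. Follow the standard two-group procedure.

1. **Record the endpoint and the smallest useful improvement before starting.** This prevents the choice from being shaped by the results.

2. **Set the group size.** Use about 16 × (SD/Δ)² mice per group, where SD is the within-group standard deviation and Δ is that improvement. This gives roughly 80% power at a two-sided 5% level.

3. **Randomize the burned, infected mice to product or saline.** Spread both groups across cages and procedure days so that neither is confused with treatment.

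4. **Use the product as supplied.** Changing its solvents would mean testing something the partner did not ask about.

5. **Inject both groups on the same timetable and log every dose.** Keep analgesia and resuscitation fluids equal too, since unequal care could shift the outcome.

6. **Collect coded samples at a fixed time.** Keep the interval between tracer dosing and blood collection constant, because serum tracer levels change over time.

7. **Estimate the difference from saline with a 95% confidence interval.** The interval shows whether the benefit is large enough to be useful. Analyze spleen counts on a log scale, as they tend to be skewed.

8. **Attribute the result to the complete product.** That is what the design tests, and it needs no additional solvent group or vehicle pilot. Recommend further development if the product clearly beats saline by a useful margin.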